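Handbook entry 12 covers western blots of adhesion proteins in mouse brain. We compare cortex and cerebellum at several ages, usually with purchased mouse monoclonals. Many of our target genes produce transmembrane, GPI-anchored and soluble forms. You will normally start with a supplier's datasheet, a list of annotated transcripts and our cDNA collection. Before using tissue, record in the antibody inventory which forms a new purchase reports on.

1. Translate every transcript and give identical proteins one inventory row, because separate accession numbers may reflect only untranslated differences.
2. Request the full immunogen sequence and align each protein with it, marking which segments each shares. Take most care here. A datasheet may name a common domain although the immunogen includes spliced sequence, or name one form although others share its tail.
3. Enter complete matches as expected and partial matches as untested, since a partial match may lack the binding site.
4. Transfect tagged forms individually, with an empty-vector control for background. Try tagging GPI-anchored forms just before the anchor signal, because that signal is cleaved off.
5. Probe one membrane with the monoclonal and rabbit anti-tag in different fluorescence channels. The tag distinguishes failed recognition from failed expression. Check with a common-domain antibody.
6. Examine both cells and medium, because soluble or shed protein can be overlooked in lysate.
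7. Record the segment found in all reactive forms and no unreactive ones, as it predicts the remaining forms. Mark this epitope provisional until deletion or peptide competition supports it.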